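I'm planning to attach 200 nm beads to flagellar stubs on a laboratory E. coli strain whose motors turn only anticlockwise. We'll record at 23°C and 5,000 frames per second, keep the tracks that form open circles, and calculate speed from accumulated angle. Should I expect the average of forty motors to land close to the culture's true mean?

That depends on what your definition of a working motor leaves out. When the familiar appearance of a positive becomes compulsory, positives that look different vanish together, and a larger sample won't restore them. Prion researchers meet this when they require an amyloid's gel smear to disappear on boiling, and so overlook the toughest amyloids.

Your open circle is a similar signature, because a bead spinning close to its axis makes only a filled spot. On F1-ATPase, insisting on circles can lose most rotors and put Vmax about 20% low, with no warning from Km or fit quality. I'd suspect a low average for you too, although neither the size nor the direction is established for flagella.

To find out, track all beads and add a control with de-energised cells. From the spectrum of x + iy, obtain forward power F and reverse power R. Calculate sum(F − R)/sum(F + R) above the drift frequencies, start by accepting scores of at least 0.15, and tighten until almost no controls qualify. Measure speed as the centre of a Gaussian fitted to F − R, because noisy crossings of the orbit's centre make accumulated angle miss turns. Compare circles with spots on that measure, and report the mean of all accepted rotors.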